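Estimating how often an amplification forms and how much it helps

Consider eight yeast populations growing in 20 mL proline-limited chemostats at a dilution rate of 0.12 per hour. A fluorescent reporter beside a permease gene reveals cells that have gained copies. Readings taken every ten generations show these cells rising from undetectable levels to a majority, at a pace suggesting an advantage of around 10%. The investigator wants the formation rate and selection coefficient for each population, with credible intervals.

A sweep's steepness mainly reveals selection, while its timing supplies most of the information about formation rate. A model with faulty timing can therefore match the curve and recover s by choosing the wrong rate. Wright–Fisher does this on chemostat data when s is near 0.1. Expect a rate three to five times too high and credible regions that exclude the truth, even with effective population size matched. It omits overlapping generations, nutrient-dependent growth and start-up, although which matters most is unknown.

First, represent the culture itself, including ancestral, amplified and other beneficial genotypes:

gᵢ = rᵢS/(S + k)

dxᵢ/dt = xᵢ(gᵢ − D)

dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y

The symbols denote actual and maximum growth rates (g, r), density (x), vessel and feed proline (S, S₀), half-saturation constant (k), dilution rate (D) and yield (Y). A generation takes ln(2)/D, here 5.8 hours, and s = ln(2) × (r_amplified/r_ancestor − 1).

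Second, make divisions, washouts and mutations Poisson events over small time increments. Begin at inoculation, and number generations as the investigator did.

Third, draw 10,000–100,000 parameter sets from broad log-uniform priors, simulate them and train a spline-flow neural posterior estimator. Check that fresh training sets agree.

Fourth, fit the eight populations individually, dropping late nonmonotonic stretches if they damage the early fit. Test sensitivity to the rate and benefit of rival mutations.

Fifth, calibrate by fitting both models to simulated chemostat curves with known, nearby parameters. Note the estimated-to-true rate ratio and how often intervals contain the truth. Competition assays cannot substitute, because they validate only s.

Finally, report the chemostat estimate or the Wright–Fisher rate divided by that ratio. Failing both, divide the estimate by four, the lower bound by five and the upper by three, calling the correction approximate. Evidence for these factors is limited, so recalibrate for other conditions. Near s = 0.001, no correction appears necessary. The chemostat rate itself awaits confirmation by direct measurement.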